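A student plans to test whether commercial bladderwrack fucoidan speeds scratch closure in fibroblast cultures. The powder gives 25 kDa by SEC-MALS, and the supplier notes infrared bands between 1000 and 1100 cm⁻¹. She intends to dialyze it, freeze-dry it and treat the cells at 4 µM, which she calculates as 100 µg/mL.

Question 1. Do her data justify calling the dose 4 µM fucoidan?

They do not. A product with no detectable fucoidan can yield a polymer-sized molecular weight, and mannitol also absorbs in that infrared region. Her arithmetic is correct but may describe a substance that is absent.

Question 2. What should she do first?

She should confirm fucose and sulfate in the undialyzed lot. This means seeking the sulfate band at 1210–1260 cm⁻¹, quantifying sugars per gram by anion-exchange chromatography after acid hydrolysis, and measuring carbon and sulfur by combustion. Sulfates per sugar are roughly 2.25 × (%S/%C), assuming six-carbon residues and that all sulfur is bound sulfate. Fucose should be a major component, and the tests should agree. There is no validated cutoff here, so a verified fucoidan makes a useful comparison.

Question 3. Could dialysis fix a lot lacking fucose or sulfate?

It could not, because dialysis only retains polymer that is already present. She should replace that lot and check its replacement before treating any cells.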